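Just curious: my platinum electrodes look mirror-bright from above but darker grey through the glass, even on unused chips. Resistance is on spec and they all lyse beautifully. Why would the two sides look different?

You're almost certainly seeing the adhesion layer. Platinum sticks poorly to glass, so it is usually deposited over about 5 to 20 nm of titanium, chromium or tantalum. From above you see the platinum, but from below the light meets that other metal first. Visible light only penetrates a few tens of nanometres into these metals, so even a very thin layer changes the appearance, and they all reflect less than platinum does.

The glass contributes too. A metal generally reflects less against glass than against air, because the optical contrast at the boundary is smaller, so even pure platinum would look a little dimmer from behind. Titanium also takes up some oxygen from the glass surface, which helps it stick and can alter the shade slightly. If you'd like to know which metal you have, the deposition record or supplier's specification should list it.

Nothing is wrong with your chips. The colour is there before use, the resistance is on spec and they lyse well, so carry on as you are. The shade may vary a little between batches with the thickness of the adhesion layer.

The difference is actually handy, because the brighter face tells you which side the metal is on when you're bonding a chip or making contact to the pads.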